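A yeast geneticist tends to assume that a good positive control validates a negative result. But when RNA–DNA hybrids are fished from purified DNA, those at a constantly active gene can show up while those at a freshly induced gene do not. The latter are probably too unstable for the extraction.

Protein purifiers can be misled by activity in much the same way. The enzyme complex formate hydrogenlyase, isolated in an oxygen-free chamber containing hydrogen, remains a vigorous hydrogenase although one subunit has almost disappeared. Hydrogen possibly relaxes its hold. Both checks certify only the durable part of the sample.

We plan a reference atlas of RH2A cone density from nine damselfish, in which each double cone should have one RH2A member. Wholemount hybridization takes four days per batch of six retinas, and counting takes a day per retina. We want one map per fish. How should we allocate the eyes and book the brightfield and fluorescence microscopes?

The timetable turns on whether counting must follow a harsh treatment, since the least firmly anchored material may not get through one. Cones are the vulnerable component here, and bright staining, like the control gene or the enzyme activity, speaks only for what remains. Hybridization probably removes photoreceptors, so an atlas counted afterwards may have low densities and misplaced peaks.

Schedule hybridization for identifying cells, and take the atlas densities from unhybridized tissue.

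1. Mark orientation on both eyes, and reserve one per fish for fixation alone.
2. Hybridize the other nine in two batches. Book fluorescence with brightfield to confirm one positive member per intact pair in every region.
3. Book nine brightfield days for the reserved retinas, sampling about 200 systematic random sites each, for a coefficient of error below 0.1.
4. Once identity is confirmed, plot double-cone pairs per mm² as RH2A density, counting each pair once.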